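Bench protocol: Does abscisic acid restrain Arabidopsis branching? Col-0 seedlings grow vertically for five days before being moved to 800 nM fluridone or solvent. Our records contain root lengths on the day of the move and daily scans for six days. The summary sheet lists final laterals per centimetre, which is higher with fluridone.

These roots were partly built before they met the inhibitor. Fluridone increases lateral number on that older part while sharply reducing it on later growth, so whole-root density blends opposite responses with slowed elongation.

1. Mark the tip at transfer, or estimate its position from recorded length, to separate the zones.
2. At three to four days, record emerged laterals and length for each zone against matching controls. More laterals above the mark represent real induction, which totals or new-growth counts can conceal.
3. Follow the daily scans and confirm the timing locally. Day six combines an early auxin excess with later carotenoid deficiency.
4. For overall density, divide emerged laterals by the distance from the root–shoot junction to the youngest one, thereby excluding the bare tip.
5. Measure root auxin at 8 to 24 hours, because its temporary rise appears to drive induction. Including shoots would dilute the signal.
6. Add back abscisic acid and treat its mutants before crediting that hormone. Failed rescue and normal mutant responses argue against it.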